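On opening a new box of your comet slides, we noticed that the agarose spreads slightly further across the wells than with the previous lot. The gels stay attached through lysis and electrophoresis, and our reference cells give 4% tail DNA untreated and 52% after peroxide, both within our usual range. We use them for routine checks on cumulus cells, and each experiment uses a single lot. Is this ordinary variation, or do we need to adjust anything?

This sounds like ordinary lot variation, and you don't need to adjust anything. Small differences in the slide coating change how far molten agarose spreads. What matters is that the gels stay attached and your untreated and peroxide references fall within their usual ranges, which they do.

Keep the same agarose volume, cell density and electrophoresis settings, and carry on using one lot per experiment. Note the new lot number beside the 4% and 52% values so you have a baseline for this box.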